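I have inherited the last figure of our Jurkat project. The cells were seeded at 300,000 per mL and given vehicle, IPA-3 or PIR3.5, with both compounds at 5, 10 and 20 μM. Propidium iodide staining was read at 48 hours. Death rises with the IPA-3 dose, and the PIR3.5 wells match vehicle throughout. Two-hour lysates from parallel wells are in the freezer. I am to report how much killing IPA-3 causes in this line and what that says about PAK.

Most people would begin by plotting IPA-3 against its PAK-inactive isomer and reading the gap. Is there any reason not to? That reading fails when PIR3.5 has a toxicity of its own, as in HL-60, where it can kill far more cells than IPA-3. But my PIR3.5 wells match vehicle in this very line, at the same doses, density and duration. The control is usable. Unequal drug accumulation would matter if I were comparing lines or seeding densities, and I have one of each. I will do the ordinary analysis.

First, I will apply the same gates to every sample and calculate the percentage of cells positive for propidium iodide.

Second, I will plot all three treatments with the variation between replicates, and report IPA-3 death minus control death at each dose. Either control will give essentially the same answer.

Third, I will blot the frozen lysates for phospho-PAK2 Ser141 and phospho-cofilin Ser3, dividing each signal by its total protein. Two hours is the right time, because total PAK falls later as cells die.

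Fourth, I will check whether phosphorylation drops over the doses at which death rises. If the effect has not reached its halfway point by 20 μM, I will say so without extrapolating.

Finally, I will word the claim to fit. A harmless isomer argues against redox toxicity shared by the pair, and matching dose responses would give indirect support for PAK involvement. To attribute the death to PAK, we would need an unrelated inhibitor or genetic depletion to suppress its activity comparably and also kill. I would judge any knockdown by the phospho-PAK remaining.

For this figure, the legend can say that IPA-3 kills our Jurkat cells in a dose-dependent manner under conditions where PIR3.5 does not.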